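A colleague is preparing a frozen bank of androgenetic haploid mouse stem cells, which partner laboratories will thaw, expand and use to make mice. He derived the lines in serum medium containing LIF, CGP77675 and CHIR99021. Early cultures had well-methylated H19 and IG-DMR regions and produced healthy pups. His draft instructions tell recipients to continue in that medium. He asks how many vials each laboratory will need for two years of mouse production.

No vial estimate will hold under those instructions, because continued serum gradually erodes both imprints and lowers birth rates, however good the early cultures were. He should bank lines that received 15% serum only for outgrowth and one or two passages, then moved permanently into serum-free N2B27. That initial serum is necessary for the outgrowths to passage. Feeders, 1,000 U/mL LIF, 1.5 µM CGP77675 and 3 µM CHIR99021 belong in both stages. Recipients should stay serum-free and recheck both regions by bisulfite sequencing, particularly as stability beyond about passage 60 is unknown.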